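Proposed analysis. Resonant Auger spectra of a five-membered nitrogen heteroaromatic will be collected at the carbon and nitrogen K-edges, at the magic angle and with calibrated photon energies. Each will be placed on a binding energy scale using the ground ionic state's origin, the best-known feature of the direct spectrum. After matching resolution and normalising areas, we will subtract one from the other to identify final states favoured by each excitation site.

Review. The subtraction requires one marker to be identified correctly after two different excitations. Each intermediate state pushes the nuclei in its own way, however, and so produces its own vibrational intensities. Knowing a line's energy precisely is no help if the line cannot be found.

For this type of molecule, the ground-state origin can be lost at the carbon edge. Using an excited peak would slide that spectrum towards low binding energy, with no reason to expect an equal slide at nitrogen. Subtraction would then create paired positive and negative lobes, easily misread as site selectivity.

I recommend calibrating on the band that resonance disturbs least, even though its energy may be less precisely known. The authors should overlay each isolated participator band on a calibrated direct spectrum at every photon energy. The second band may serve at both edges, provided that it keeps its shape and stays measurable at each. They should assign the chosen peak the binding energy of that same feature in the direct spectrum, and carry its precision and any remaining shape change into the uncertainty of the difference.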